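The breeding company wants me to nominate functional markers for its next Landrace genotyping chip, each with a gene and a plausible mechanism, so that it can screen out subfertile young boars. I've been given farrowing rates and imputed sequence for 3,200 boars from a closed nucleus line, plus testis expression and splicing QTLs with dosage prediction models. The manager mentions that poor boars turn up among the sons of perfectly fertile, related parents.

My markers depend on finding the right genes, and that family pattern suggests recessive loci that additive testing could miss. I'll therefore also test each homozygote class against the rest, saving each variant's stronger result with its sign aligned to the alternate allele. At loci where this beats additive coding, those statistics go unfiltered into S-PrediXcan and colocalization. The dosage models can stay, because an additive RNA change and recessive subfertility can share a haplotype. Since the P values may be optimistic, I'll check background inflation and nominate only colocalized variants that remove their peak on conditioning.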